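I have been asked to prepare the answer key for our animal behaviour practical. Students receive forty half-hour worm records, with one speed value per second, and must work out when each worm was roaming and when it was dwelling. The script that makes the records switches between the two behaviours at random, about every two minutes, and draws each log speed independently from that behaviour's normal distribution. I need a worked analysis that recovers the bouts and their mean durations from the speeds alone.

These log speeds come straight from normal distributions, with no camera or animal involved. That settles my choice of emissions for a hidden Markov model.

With real centroid tracks I would be wary. Jerks and tracking errors can leave heavy tails even after a log transform, and a Gaussian treats one wild frame as overwhelming evidence for a switch. I would then use Student's t emissions, a shared covariance and a fixed switching penalty. Here the script produces no such tails, so Gaussian likelihoods weigh each frame correctly.

I will fit the ordinary two-state Gaussian model to log speed, treating each record as a separate sequence. I will start the means at the lower and upper quartiles, then let Baum-Welch estimate the means, variances and transition probabilities until the likelihood settles. Viterbi decoding will supply the bouts. Each state's mean duration is one second divided by its per-frame probability of leaving.

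Before handing over the key, I will check that those durations come out near the script's two minutes.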